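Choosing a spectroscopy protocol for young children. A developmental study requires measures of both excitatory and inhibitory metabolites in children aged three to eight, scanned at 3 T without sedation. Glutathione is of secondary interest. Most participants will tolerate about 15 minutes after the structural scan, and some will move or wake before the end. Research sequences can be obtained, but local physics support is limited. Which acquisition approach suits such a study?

I would use short-TE PRESS for Glx and MEGA-PRESS for GABA+ (GABA plus macromolecules), in one voxel of about 27 mL. Both are well supported, and Glx from edited spectra is less dependable.

1. Allow three minutes for placement, shimming and water references.
2. Run PRESS at TE 30 ms and TR 2 s with 64 transients, securing Glx in about two minutes.
3. Run MEGA-PRESS at TE 68 ms and TR 2 s with 240 transients, in two four-minute blocks. Reverse the order if GABA matters most.

Save individual transients so that interrupted or motion-affected scans can be salvaged in Osprey or Gannet. Mock scanner practice and a film help children who are awake.

HERMES is the better editing choice if glutathione becomes a main outcome, but it is more vulnerable to motion and still needs the PRESS scan.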